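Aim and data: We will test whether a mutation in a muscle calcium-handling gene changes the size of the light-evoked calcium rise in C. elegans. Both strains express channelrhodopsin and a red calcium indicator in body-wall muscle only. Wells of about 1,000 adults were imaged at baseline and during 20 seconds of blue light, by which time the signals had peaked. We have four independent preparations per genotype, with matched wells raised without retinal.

Compare peak ΔF/F₀ between genotypes as the primary outcome. For each well, take F₀ as mean baseline fluorescence, subtract the blue-light offset, and calculate (peak F − F₀)/F₀. Average wells within each preparation, then report the mutant minus wild-type difference with a confidence interval, treating preparations as the replicates. Confirm that retinal-free traces are flat after correction and that channelrhodopsin and indicator expression are comparable between strains.

Peak height can mislead when motor neurons are stimulated and muscle calcium stands in for transmitter release. In that design, muscle that has probably grown more excitable can conceal a loading or priming defect, and one needs about two minutes of stimulation to score the decline of the peak-normalised trace.

Here the channelrhodopsin sits in the muscle, so light depolarises it directly and the response does not depend on a supply of synaptic vesicles. The size of the calcium rise is itself the quantity of interest, and normalising to the peak would erase it. The existing recordings will therefore be analysed as collected.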